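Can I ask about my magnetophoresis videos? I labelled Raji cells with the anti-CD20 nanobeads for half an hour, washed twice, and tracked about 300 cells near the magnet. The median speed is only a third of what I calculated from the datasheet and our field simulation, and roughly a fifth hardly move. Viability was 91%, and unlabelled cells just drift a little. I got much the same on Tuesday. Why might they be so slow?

Most likely the cells carry fewer beads than your calculation assumes, and a threefold shortfall is unsurprising. Measure iron per cell. If loading is low, try three times the dose, or three half-hour rounds, pelleting and adding fresh beads each time. One incubation can level off well below capacity, possibly because the beads that bind well run out.

If loading matches, check whether you used the saturation moment, which overestimates force in weaker fields. Then check the gradient by tracking magnetic standard beads at the same position. Cells near the floor also experience extra drag, so focus at mid-depth.

Dead cells could explain at most about half of the stationary fifth. The rest are probably stuck or weakly labelled. A gentle flow pulse separates these, as stuck cells stay put. Block the chamber with 1% BSA for sticking, or check CD20 by flow for a dim subset.

Since the result repeats, use your measured speeds for planning.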